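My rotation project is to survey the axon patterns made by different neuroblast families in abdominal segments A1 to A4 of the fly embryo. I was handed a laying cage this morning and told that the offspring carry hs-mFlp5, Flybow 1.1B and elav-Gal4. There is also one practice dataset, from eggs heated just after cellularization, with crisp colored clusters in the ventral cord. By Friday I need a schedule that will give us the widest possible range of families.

These clones appear to originate in neuroblasts that have already delaminated, and often already divided. Heating the young neuroectoderm therefore won't give me every family, and copying the practice schedule would shortchange the late arrivals.

So I need two groups from one-hour lays at 25°C, each heated once. I'll treat one at stages 5–8 (2.5–3.5 hours old) for early families, and one at stage 11 (6–7 hours old) for late families. Sealed plates get 28 minutes in 37°C water, adjusted until clusters are distinct. The early group then rests for 16–18 hours at 14.5°C and 5.5 hours at 25°C, while the late group gets 20 hours and 2 hours. I'll view both alive at stages 16–17.

Some textbook axons, such as aCC's, will probably be absent because first-born cells miss the switch. I'll rely on position and the remaining projections, checked against dye-filled lineages.

The evidence for this timing is indirect, so I'll log which group yields each family and nudge the shock toward delamination for any I rarely see.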